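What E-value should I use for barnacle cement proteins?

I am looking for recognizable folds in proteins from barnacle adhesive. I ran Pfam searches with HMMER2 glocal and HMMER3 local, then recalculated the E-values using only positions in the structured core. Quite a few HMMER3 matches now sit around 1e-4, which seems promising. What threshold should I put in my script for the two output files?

You need two thresholds. After core rescoring, incorrect HMMER3 local matches tend to look more convincing than incorrect HMMER2 glocal ones, even though the latter shed their loop penalties. Your 1e-4 is unremarkable for a wrong HMMER3 hit.

Put proteins of known superfamily through both pipelines, collect each program's wrong-superfamily matches, and take the first percentile of their rescored E-values as its threshold. That admits 1% of reported wrong matches. HMMER3's will probably be two to three orders of magnitude lower. This gap is not widely tested, so confirm it on withheld superfamilies.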